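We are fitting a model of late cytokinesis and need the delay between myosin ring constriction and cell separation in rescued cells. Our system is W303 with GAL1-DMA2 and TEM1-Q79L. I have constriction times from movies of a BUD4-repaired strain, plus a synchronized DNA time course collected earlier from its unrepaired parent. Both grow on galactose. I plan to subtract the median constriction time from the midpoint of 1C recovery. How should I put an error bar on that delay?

In W303, movies and DNA profiles can be treated as describing the same rescue only when the BUD4 alleles match. Under DMA2 overexpression, hyperactive Tem1 supports septin clearance and proliferation with either allele, but 1C recovery requires the native truncation. Your subtraction could therefore assign a separation time to cells that remain joined.

First assemble control, GAL1-DMA2, TEM1-Q79L and double strains with each allele, all carrying the same septin and myosin tags. Do not replace the truncation with a deletion. Run spots and cytometry on all eight, inducing 30 minutes before G1 release and sampling into the second cycle. Under matching conditions, film the repaired set and at least both truncated GAL1-DMA2 strains every two minutes.

Verify the unsuppressed defect in each background, and give the model separate terms for clearance, constriction, division and growth. Calculate the delay within one allele, taking its uncertainty from independent repeats. Where rings constrict but 1C never returns, report only a lower bound and a probable septation or separation defect. Growth on galactose cannot supply the missing time.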